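# Stepwise envelope pretreatment reveals *M. tuberculosis* bacilli that heat retrieval misses

In HCR-FISH on fixed, paraffin-embedded mouse lung, heat retrieval alone gives *Mycobacterium tuberculosis* 16S rRNA signal, so permeabilization can look adequate. Yet pretreatment aimed at the capsule, mycolic acids and peptidoglycan reveals more bacilli, with brighter signal. It also allows single-operon mRNA detection in individual bacilli and preserves DAPI staining.

Standard permeabilization may miss this much scarcer mRNA, though that is less certain. The envelope may restrict probe entry, but this isn't proven, and the treatment could instead unmask crosslinked RNA.

For fuller rRNA labeling, use this protocol rather than retrieval alone. It also works for mRNA, though don't assume that every step or this order is essential. Retrieval alone is enough for host transcripts such as *Nos2*.

Prepare two recombinant mycolate esterases, *M. smegmatis* trehalose dimycolate (TDM) hydrolase and mycobacteriophage lysin B. Treat rehydrated 5 µm sections using 100 µL volumes with 200 U SUPERase·In RNase inhibitor, at 37°C unless stated.

1. Apply 1 µg/mL amylase and 1:1000 pullulanase in 20 mM sodium acetate, pH 5, for 1 hour.
2. Apply 1% SDS in PBS for 15 minutes at room temperature.
3. Apply 10 µg/mL proteinase K in 10 mM Tris, pH 7, for 10 minutes.
4. Apply 30 U achromopeptidase in 10 mM Tris, pH 8.5, for 40 minutes.
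5. Apply 0.2 M HCl for 2.5 minutes.
6. Apply 1 mg/mL TDM hydrolase and 1.5 mg/mL lysin B in 50 mM Tris, pH 8, 100 mM NaCl and 25 mM MgCl₂ for 2 hours.
7. Apply 10 mg/mL lysozyme in Tris-EDTA, pH 7, for 1 hour.
8. Perform retrieval in Tris-EDTA at 95°C for 15 minutes, then cool gradually, wash and prehybridize.

This detects the *hspX*, *espACD* and *rv3160c-rv3162c* operons of strain Erdman in C3HeB/FeJ mice, and works on intracellular and extracellular bacilli and in necrotic and non-necrotic lesions. Some late lesions still give weak rRNA signal, so don't interpret missing mRNA there. Performance with BCG, other strains, cultures, human tissue or short single-gene transcripts isn't established.

Results differ between labs, so check on your own material before purifying the esterases. Test your usual enzyme treatment, such as lysozyme/achromopeptidase, with probes for 16S rRNA, an mRNA known to be expressed and a negative control. If it shows rRNA but little specific mRNA, switch to the full sequence, confirming the gain on an adjacent section with the same mountant and imaging settings.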